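A mutation appears in one flask of bacteria and is gone by the next sample. It still counts when biologists divide the mutated genes that flasks share by all those ever detected. Conditions producing many such blips make evolution look less repeatable, even when the enduring changes repeat just as well.

Yeast geneticists meet a related trap when they use growth before commitment to division to judge how long a cell holds back. A sluggish mutant adds little volume during a perfectly normal wait, and so appears to have rushed ahead.

Whenever a number has two ingredients, a difference in one can pass for a difference in the other.

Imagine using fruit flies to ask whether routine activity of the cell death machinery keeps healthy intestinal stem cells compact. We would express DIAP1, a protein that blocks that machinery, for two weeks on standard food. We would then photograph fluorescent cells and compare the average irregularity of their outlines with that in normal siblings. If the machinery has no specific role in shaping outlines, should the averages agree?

They need not, because irregularity also has a second ingredient. Where the bacteria had passing mutations and the yeast had growth rate, these cells have size. Larger ones have more winding edges, even in normal flies, and DIAP1 can itself make them larger. No analogy would predict that enlargement, and its cause is unknown. But it could raise the average irregularity, inviting the announcement of a new system for controlling shape.

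So compare the distributions of cell area first. Next, plot shape against area and compare cells of similar size, counting each gut as one replicate. Report the unadjusted result too, since the enlargement is real. And if DIAP1 is later used to rescue a genetic defect, keep the flies with DIAP1 alone in the experiment. Only enlargement beyond theirs is evidence that the defect increases size independently of this death pathway.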